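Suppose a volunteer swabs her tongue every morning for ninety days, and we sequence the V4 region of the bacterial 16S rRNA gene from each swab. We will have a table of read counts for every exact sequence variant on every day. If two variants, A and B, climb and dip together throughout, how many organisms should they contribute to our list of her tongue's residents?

A variant's expected reads are R = k × N × c × e, where k is a sample-wide scale factor, N counts the cells carrying it, c is its copies per cell, and e is its recovery efficiency. Therefore:

R_A/R_B = (N_A/N_B) × (c_A/c_B) × (e_A/e_B).

Sharing a cell makes N_A/N_B equal one, so similar efficiencies leave just the copy ratio. But two populations in steady proportion also give a constant ratio, and on the human tongue, some variants from different families do move almost in lockstep. Correlation can therefore only nominate a pair.

The missing information is c, which genomes supply. Classify both variants, then BLAST them against whole genomes of those taxa and close relatives, a usable check whose error rate is undetermined.

Copies within a genome are usually about 99% identical. If each variant fits its own taxon but scores below about 90% against the other's, count two. If one genome holds both, provisionally count one when reads follow its copy ratio, and otherwise track both. If they are similar and no genome holds both, report both totals.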